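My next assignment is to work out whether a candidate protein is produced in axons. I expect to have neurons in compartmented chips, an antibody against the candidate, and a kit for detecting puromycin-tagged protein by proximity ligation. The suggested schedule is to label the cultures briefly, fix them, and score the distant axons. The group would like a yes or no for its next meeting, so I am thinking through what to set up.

A rushed answer would treat every new molecule found in an axon as having been made there. Yet in rat cortical neurons, puromycin restricted to cell bodies for just 15 minutes generates Rtn-1C puncta beyond 750-µm grooves. Peptide movement is one possible reason and drug spread is another. Whether my candidate behaves similarly is an open question, so whole-culture labelling would only let me report new protein of uncertain origin.

My main decision is therefore to dose the axonal side alone. I'll begin with 1.8 µM puromycin for 15 minutes, fix promptly, and inspect the cell bodies too.

I need a baseline from axons given 40 nM emetine for 90 minutes before labelling, and a specificity control given axonal siRNA for 24 hours. Both should reduce the puncta. I also need a sister chip dosed only at the cell bodies and imaged on both sides. Any axonal excess over baseline there is crossover, which direct axonal dosing should surpass.

I'll say yes if axon-only dosing clears the emetine baseline and leaves the cell bodies practically unlabelled.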